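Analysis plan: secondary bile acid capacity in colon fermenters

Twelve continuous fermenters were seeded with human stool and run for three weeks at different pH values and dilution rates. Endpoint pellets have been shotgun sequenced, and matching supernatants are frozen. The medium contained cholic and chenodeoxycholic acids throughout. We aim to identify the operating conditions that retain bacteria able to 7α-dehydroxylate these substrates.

The primary marker will be baiE. We will not use summed hits or a majority of genes, because a vessel that has lost its producers may still yield baiA, baiB, baiCD, baiF and baiH, probably from related enzymes in the survivors.

References will cover all eight Bai proteins, drawing on Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, alongside decoy homologs. Detection will initially require two independent fragments at 80% identity over 30 residues. Suspected misses will prompt a wider panel, as a lower cutoff could recruit baiE-like genes unconnected to a complete operon.

After reviewing each gene by vessel, we will classify baiE with baiG or baiI as retention, verifying that the five common genes are present. Absence of all three markers will count as negative, provisionally so in shallow libraries. Remaining patterns will undergo alignment review, with baiE deciding, because producers need not carry either supporting gene.

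These criteria are unvalidated in fermenters. We will check them against deoxycholic and lithocholic acids in the supernatants.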